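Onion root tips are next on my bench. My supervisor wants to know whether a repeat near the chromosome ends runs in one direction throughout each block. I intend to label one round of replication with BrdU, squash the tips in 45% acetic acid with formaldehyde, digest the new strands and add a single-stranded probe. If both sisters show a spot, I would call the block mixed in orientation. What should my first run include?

In fly testis squashes, 45% acetic acid/2.2% formaldehyde gives CO-FISH signal without BrdU, according to unquantified bench experience. Onion is untested, so I'll treat false spots as possible, and they would mimic mixed orientation. The first remedy to try is 13% acetic acid/4% formaldehyde for 4–5 minutes. I'll process BrdU-free roots in each fixative beside a labeled positive control. I'm looking for blank unlabeled roots and scorable labeled ones with the 13% recipe, and on that result I'll use it for all the orientation slides.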